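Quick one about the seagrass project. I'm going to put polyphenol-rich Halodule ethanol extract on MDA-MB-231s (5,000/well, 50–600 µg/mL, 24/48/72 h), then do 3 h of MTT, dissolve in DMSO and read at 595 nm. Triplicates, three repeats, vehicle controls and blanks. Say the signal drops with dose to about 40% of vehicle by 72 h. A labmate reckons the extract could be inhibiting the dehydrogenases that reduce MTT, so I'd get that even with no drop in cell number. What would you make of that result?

I first ask what the extract would have to do for your labmate to be right. It would need to cut MTT reduction per cell by about 60% while leaving cell number untouched. Polyphenols can inhibit enzymes, but MTT reduction draws on many enzymes and the general NAD(P)H supply. Suppressing that so strongly for days would probably slow these rapidly dividing cells anyway. Direct inhibition should also be evident by 24 hours, whereas an effect that deepens through 72 hours fits accumulating growth inhibition or death. Some metabolic contribution is plausible, but I doubt it explains the whole drop.

What else does the extract do? Polyphenols can reduce MTT themselves, and retained pigments can add absorbance. Both raise the reading, so they would understate your effect. Replacing the treatment medium before adding MTT and including cell-free extract blanks at each dose should keep this small.

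Then I consider the handling. Ethanol is covered by matched vehicle wells, and DMSO arrives after the biology is over. Aspiration could remove loosened cells preferentially from treated wells, but that would mostly exaggerate real injury rather than invent it.

I would read the result as a real, dose-dependent reduction in viable cell mass, most likely meaning fewer cells than in vehicle wells. I would report it as 40% of the vehicle MTT signal, since it does not establish an exact cell count or distinguish arrest from killing. A parallel count at 72 hours would settle your labmate's point directly.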